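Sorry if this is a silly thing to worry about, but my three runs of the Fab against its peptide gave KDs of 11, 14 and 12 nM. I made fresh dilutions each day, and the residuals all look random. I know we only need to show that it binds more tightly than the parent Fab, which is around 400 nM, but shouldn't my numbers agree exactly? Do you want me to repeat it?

No, there's no need to repeat it. KDs of 11, 14 and 12 nM are very good agreement. Independent runs never match exactly, because pipetting, the surface and the fit all vary slightly, and even differences approaching twofold are common.

Your fresh dilutions make these meaningful replicates, and the random residuals support the fit. Report the KD as 12.3 ± 1.5 nM (mean ± SD, n = 3). That is roughly 30 times tighter than the parent, far beyond your scatter.

It was a reasonable thing to check. Go ahead and write it up with one representative set of curves and fits, and give the parent's value alongside, noting whether it was measured under the same conditions.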